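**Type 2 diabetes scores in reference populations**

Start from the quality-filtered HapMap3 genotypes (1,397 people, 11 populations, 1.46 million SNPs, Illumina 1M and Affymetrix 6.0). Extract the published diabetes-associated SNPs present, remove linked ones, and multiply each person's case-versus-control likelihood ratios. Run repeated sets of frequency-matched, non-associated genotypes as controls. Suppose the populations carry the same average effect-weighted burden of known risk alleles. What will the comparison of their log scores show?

I'll begin with what the score measures. Multiplying likelihood ratios means adding their logarithms, and with approximately multiplicative allele effects, each log ratio is the risk allele count times its log odds ratio, plus a constant. If I use the same ratios for everyone, equal effect-weighted burdens give equal mean log scores.

My hesitation is that I only score the variants present on the arrays and retained after pruning. Equality across all known alleles needn't hold exactly in a subset, and arrays favour common variants, many discovered in Europeans. The matched controls wouldn't reveal what was omitted. Still, many established common diabetes associations were found on these kinds of arrays, and the combined platforms cover the major signals well. Missing rare variants contribute little to a population mean, while pruning mostly removes redundant information.

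How much could the remaining omissions matter? As a rough estimate, a missing allele with an odds ratio of 1.1 and a frequency difference of 0.2 shifts the gap by about 0.04 natural log units. Ten such omissions with mixed directions would give around 0.1, against a spread among individuals of perhaps 0.5. To separate populations substantially, I would need many omissions favouring the same population, or a missing large-effect locus with very different frequencies. Array selection depends on frequency and tagging, largely regardless of which allele raises risk, so I have little reason to expect that alignment.

I therefore expect similar mean log scores across the 11 populations, with broadly overlapping distributions and differences that are unremarkable against the frequency-matched control sets. Small offsets from sampling and incomplete coverage may remain, and the spreads may differ with allele frequencies, but I expect no pronounced population gradient in predicted risk.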